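Heat polymer-coated nanotubes in oxygen, and you might call all the lost weight polymer. With polyamine coatings you would overshoot, probably because the coated tubes burn at temperatures that bare ones survive. Subtracting a bare-tube blank won't rescue you.

Or follow NADH consumption by the enzyme complex I. Another enzyme carried through purification can consume it as well, making an inactive mutant look alive, and an enzyme-free blank shows nothing amiss. Both times, something uninvited adds to the tally.

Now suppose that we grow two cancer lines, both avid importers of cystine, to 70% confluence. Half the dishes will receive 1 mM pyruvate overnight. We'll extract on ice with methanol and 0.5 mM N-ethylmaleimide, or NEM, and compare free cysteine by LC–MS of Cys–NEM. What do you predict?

Ask what else the measuring reaction can reach, since all of it will be booked as target. Our burning tube, our stowaway enzyme, is cysteine that pyruvate holds reversibly. NEM takes the free molecules, the equilibrium supplies replacements, and NEM takes those. We could see no decrease and wrongly acquit pyruvate.

So even mild NEM extraction measures free and bound together. Leave it out of a second set of dishes, and use plain 80% methanol. Measure 1DC and 3GC, which living cells form irreversibly from cysteine and triose phosphates, against labelled standards. Provided that the triose phosphates haven't moved, a fall in both conjugates is your evidence for less free cysteine.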